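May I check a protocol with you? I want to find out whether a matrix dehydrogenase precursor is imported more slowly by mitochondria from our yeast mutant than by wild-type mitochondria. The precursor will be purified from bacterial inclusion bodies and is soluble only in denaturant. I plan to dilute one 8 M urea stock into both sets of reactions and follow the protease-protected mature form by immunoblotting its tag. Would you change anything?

The usual approach is to import from urea, and its flaw is that denaturing a precursor can change how well it enters. With reticulocyte-translated DHFR fusions, ammonium sulfate precipitation followed by urea lowers Oxa1 and Su9 import and raises Atp5 import. That is why those fusions are compared untreated.

Your protein, though, is soluble only in denaturant. There is no usable untreated form to preserve or to test alongside it, and both strains will receive the same stock. Urea is the right choice.

Prewarm equal amounts of the two mitochondrial preparations in import buffer with ATP and NADH. Dilute the stock directly into each, keeping precursor input and final urea concentration the same. Stop at matched times in ice-cold sorbitol buffer, digest with proteinase K, and add PMSF. Include an input lane and a control without membrane potential for each strain, then compare how quickly protected mature protein accumulates.

Describe the result as import of the urea-denatured precursor, and go ahead with your protocol as planned.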